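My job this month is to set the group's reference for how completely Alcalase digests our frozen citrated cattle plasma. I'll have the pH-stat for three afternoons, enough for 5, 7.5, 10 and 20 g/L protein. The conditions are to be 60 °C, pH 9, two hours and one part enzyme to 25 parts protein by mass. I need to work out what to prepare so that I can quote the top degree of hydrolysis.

I'm tempted to trust the 5 g/L run, especially if its neighbours agree. But untreated plasma is still about a third short of dialysed plasma there, so I'd be quoting a false ceiling. Dialysed, it approaches 20% at all four loadings, and I'm not modelling a process that takes it untreated. Before my titrator slots, then, I'll dialyse it through 14 kDa cellulose, replacing the distilled water until the meter shows under 1 µS/cm. I'll redo the protein assay afterwards and calculate both the series and the enzyme amounts from that.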